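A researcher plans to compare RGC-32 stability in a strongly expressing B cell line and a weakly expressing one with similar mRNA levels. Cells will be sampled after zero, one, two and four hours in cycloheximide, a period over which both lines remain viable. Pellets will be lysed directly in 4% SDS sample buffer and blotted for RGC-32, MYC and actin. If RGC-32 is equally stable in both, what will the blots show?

Model answer: Drug toxicity commonly spoils a chase, but this one ends while the cells are still viable.

The harder requirement is to follow a quantity that starts close to the floor of the assay. Any share lost in sample preparation uses up the little range available, and once readings fall beneath that floor, constancy and rapid decline look identical.

MYC should fade in both lines, actin should hold steady, and the strong expresser should give a readable RGC-32 time course. The weak expresser may give a trace that drops out after only slight decay, or no band even at time zero. The first outcome could be misread as faster degradation and the second as a total lack of synthesis. Well-behaved controls would exclude neither error, since they don't measure RGC-32 recovery.

Part of this shortage of signal is avoidable. Direct lysis in 4% SDS underreports RGC-32 from B cell lines, whereas adding 300 mM NaCl brings weak expressers into view and boosts strong ones. Salt may disrupt ionic binding that withstands SDS, but this explanation is untested.

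Extraction should therefore be examined before the chase. Equal pellets from each line should be lysed with and without 300 mM NaCl, at about 50 µL per million cells, processed identically and blotted together. If salt consistently helps and knockdown confirms the band, every time point should be lysed that way. Whole, unsaturated bands, normalized to actin and then to time zero, should give similar curves from different starting amounts.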